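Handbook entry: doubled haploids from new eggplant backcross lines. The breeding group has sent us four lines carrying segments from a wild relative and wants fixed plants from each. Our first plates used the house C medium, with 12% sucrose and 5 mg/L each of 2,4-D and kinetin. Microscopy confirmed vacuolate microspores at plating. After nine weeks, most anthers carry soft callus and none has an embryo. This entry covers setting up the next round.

Change the induction medium before increasing anther numbers. Some genotypes make only callus on C medium yet form embryos directly on an auxin-free one, so a larger repeat will probably just give more callus.

1. Establish by microscopy which anther length holds the most vacuolate microspores in each line. Try 5.5–6 mm first, since much younger or older anthers may give nothing.
2. Chill buds from young plants for 24 hours at 4 °C, then surface-sterilise them to prevent contamination.
3. Plate anthers concave side down on 2.2 g/L MS with vitamins, 15 g/L sucrose, 2 mg/L zeatin riboside and 7 g/L Gelrite. This is the change that matters most. Run C medium alongside, with three replicates of 15 anthers per line on each, because the supporting evidence covers only one family in one laboratory and season.
4. Give eight dark days at 35 °C to trigger development, then use 25 °C with 16 hours of diffuse light daily.
5. After induction, refresh cultures every 15 days on R medium: 4.55 g/L R basal preparation, 30 g/L sucrose, 0.1 mg/L kinetin and 8 g/L agar.
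6. Inspect from the first week, and expect cotyledonary embryos in about a month. Score callus and embryos separately, since a combined score hides the difference between media. Section early globular structures to confirm them, and exclude filament callus, which is somatic.
7. Move cotyledonary embryos to the step 3 medium without zeatin riboside to grow into seedlings.
8. Check ploidy by flow cytometry. Also genotype markers heterozygous in the donor, because a diploid may be somatic or spontaneously doubled. Doubled haploids should retain under about 5% heterozygosity.
9. Divide the embryo target by normal embryos per plated anther to size the main batch. Allow for losing over half before acclimatisation is complete.

Keep any line that already gives plenty of embryos on C medium there.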